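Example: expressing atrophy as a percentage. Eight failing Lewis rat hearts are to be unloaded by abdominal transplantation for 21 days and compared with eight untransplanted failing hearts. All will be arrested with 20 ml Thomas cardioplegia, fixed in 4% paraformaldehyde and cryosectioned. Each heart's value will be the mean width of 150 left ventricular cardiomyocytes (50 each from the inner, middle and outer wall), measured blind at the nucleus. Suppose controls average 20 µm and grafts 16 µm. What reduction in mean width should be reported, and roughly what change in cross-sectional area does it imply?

The untransplanted failing hearts are my baseline, so I divide the 4 µm difference by 20 µm, giving 20%. Area scales with width squared, so the grafts retain 0.8 × 0.8, or 64%, of the control area.

Could pooling the wall layers mislead me? Width may vary with depth, but every heart contributes 50 cells from each layer, so the weighting is identical in both groups. If one layer atrophied more, the pooled value would still correctly describe the average across the three. It just wouldn't establish that the change was uniform.

I also consider contraction state and processing shrinkage. Both groups receive the same cardioplegia, fixation and sectioning, so shared proportional effects cancel in the ratio, and I see no reason for a differential effect approaching 4 µm.

I would report a 20% reduction in mean left ventricular cardiomyocyte width, from 20 to 16 µm, after 21 days of unloading relative to untransplanted failing hearts. Assuming similar cross-sectional shape, that implies roughly 36% less area. For circular profiles, this is about 314 versus 201 µm², which I would label as an estimate derived from width.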